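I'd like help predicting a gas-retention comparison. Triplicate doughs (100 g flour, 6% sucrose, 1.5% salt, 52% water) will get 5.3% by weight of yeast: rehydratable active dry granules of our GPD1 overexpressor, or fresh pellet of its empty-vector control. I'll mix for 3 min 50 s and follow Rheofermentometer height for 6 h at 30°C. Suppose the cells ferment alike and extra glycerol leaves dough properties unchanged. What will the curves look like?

If these curves separated convincingly, with tight triplicates and a normal control, what could have misled you? One candidate is that GPD1 overexpression diverts sugar from ethanol and CO2, so height reflects production as well as retention. You have assumed equal fermentation per cell, though, and any real difference would probably be modest.

The step the empty vector cannot check is the weighing. Active dry yeast is roughly 92–95% solids, whereas fresh pellet is roughly 20–30%. Your 5.3 g therefore supplies about 5 g of overexpressor dry matter against 1–1.6 g of control. Drying would have to destroy around 70–80% of the activity to cancel that, which is unlikely for properly rehydrated granules.

The preparations also affect the dough differently. The pellet brings roughly 4 g of extra water, noticeable at 52% hydration, while damaged dried cells leak glutathione, which weakens gluten. Both could alter peak height and collapse independently of glycerol.

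I would not expect the curves to overlap. The overexpressor dough should rise much faster, at roughly two to three times the initial rate, start leaking gas sooner, and peak earlier before levelling off or sagging. The control should climb more slowly and may catch up, so final heights could fall either way. That separation would reflect yeast dose and preparation. Grow and harvest both strains identically, use both fresh or both dried, and match viable biomass and total water. Then check that total CO2 output agrees and compare the retained fraction. Under your assumptions, those curves should coincide.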